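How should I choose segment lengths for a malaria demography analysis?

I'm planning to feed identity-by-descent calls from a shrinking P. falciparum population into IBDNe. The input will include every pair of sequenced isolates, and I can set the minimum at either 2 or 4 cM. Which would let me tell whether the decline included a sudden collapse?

People usually raise the cutoff to clean up the curve, but that retains immediate relatives' long segments. In simulated shrinking populations, these partly cause a false dip about 20 generations back, and deleting them greatly reduces it.

Results aren't uniform across labs. Simulate your setup with a smooth history, save the genealogies, and run IBDNe with and without segments younger than 1.5 generations. Field data don't supply those ages, so the deletion is only a simulation check.

With dense markers, use hmmIBD at 2 cM, and require outside evidence before announcing a collapse.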